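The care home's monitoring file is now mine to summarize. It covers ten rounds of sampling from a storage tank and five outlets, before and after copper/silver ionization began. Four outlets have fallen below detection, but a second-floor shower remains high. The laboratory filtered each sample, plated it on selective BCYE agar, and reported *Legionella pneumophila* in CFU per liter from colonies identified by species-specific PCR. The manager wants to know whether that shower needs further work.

My first question about a lone stubborn outlet is what was actually counted. If these were Legiolert readings, the signal would be brown or turbid wells, and an unrelated bacterium living in that shower could produce it month after month. True positives in the tank would settle nothing. I would need randomly picked positive wells confirmed from every tray before judging the ionization.

These numbers, though, come from colonies identified as *L. pneumophila*, including those from the shower itself. No result depends on a color change in a well, so I have no reason to order extra identification or hold the report.

I will plot CFU per liter by date for each location, mark the start of dosing, show nondetects at the detection limit, and compare the results with the home's action levels. Then I will tell the manager today that culturable *L. pneumophila* persists at the shower. It needs corrective action under the water management plan, with checks of temperature, stagnation and metal levels, followed by resampling.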